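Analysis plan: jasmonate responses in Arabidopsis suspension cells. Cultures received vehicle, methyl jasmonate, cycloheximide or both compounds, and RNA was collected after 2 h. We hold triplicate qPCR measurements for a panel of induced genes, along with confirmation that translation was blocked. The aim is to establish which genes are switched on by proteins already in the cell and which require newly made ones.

Final assignments will await earlier samples. Cycloheximide prevents synthesis of feedback repressors and can activate stress signalling, so a transcript that is initially suppressed may catch up by 2 h, even when the inhibitor alone does little.

We will locate each gene's first rise by sampling jasmonate-treated cells at 0.5, 1, 2 and 4 h. All four treatments will then be repeated at that onset and later, with matched inhibitor exposure.

Wherever induction is significant, inhibition will be calculated from linear values as 1 − (both − vehicle)/(jasmonate − vehicle). We will recalculate with (both − inhibitor alone) as the numerator and flag assignments that change.

Genes remaining below 20% from onset will be classed as immediate early. Early inhibition of 20–80% will mean probable second phase, regardless of recovery. Inhibition above 80%, without an inhibitor-only effect, will mean clear second phase. Resistance seen only after onset will be reported as unresolved.

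These cutoffs are conventions, and the evidence for catch-up comes from one mammalian system. We will plot all treatments over time to check for it here.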